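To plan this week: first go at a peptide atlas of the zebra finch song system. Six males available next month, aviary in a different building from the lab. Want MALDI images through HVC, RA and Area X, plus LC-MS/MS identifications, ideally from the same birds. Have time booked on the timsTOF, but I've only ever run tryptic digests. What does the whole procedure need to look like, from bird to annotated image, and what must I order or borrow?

I'd image one hemisphere of each bird and extract peptides from the other, rehearsing everything on a spare brain first. Confirm now that your timsTOF has a MALDI source.

Dissect at the aviary, because peptides degrade within minutes. Keep time of day and singing history consistent. Freezing only pauses peptidases, so heat stabilize the fresh brain at 95 °C in structure-preserving mode, starting within a minute of decapitation. Then split it at the midline, freeze on powdered dry ice and store at −80 °C.

Heating can leave small voids that may matter at 50 µm, so heat only half the spare brain and compare morphology and peptide signals. If the nuclei suffer or you can't get a stabilizer, freeze immediately, expecting more fragments and some missing peptides.

Cut 12 µm sagittal sections at about −18 °C onto ITO slides, without OCT embedding. Nissl stain neighbours to find the nuclei, which may need different planes. Desiccate, wash for about 15 seconds each in 70% and 95% ethanol, and spray DHB (30 mg/mL, 50% acetonitrile, 0.1% TFA). Image at 50 µm over m/z 500 to 3,500, then stain that section for registration.

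Punch the nuclei from thick sections of the other hemisphere, extract in hot 0.25% acetic acid and desalt on C18, pooling if necessary. Skip digestion, and include singly charged precursors in PASEF. Search zebra finch precursors without enzyme specificity, allowing amidation, pyroglutamate, acetylation and oxidation. Match image peaks within about 10 ppm, treating them as putative until supported by on-tissue MS/MS.

This week, order ITO slides, DHB, peptide calibrants, C18 tips, low-binding tubes, 0.5 to 1 mm punches and cresyl violet. Arrange a conductive heat stabilizer with sample holders, sprayer, cryostat, slide adapter, slide scanner, imaging software and dry ice, and check that your approval covers euthanasia at the aviary.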